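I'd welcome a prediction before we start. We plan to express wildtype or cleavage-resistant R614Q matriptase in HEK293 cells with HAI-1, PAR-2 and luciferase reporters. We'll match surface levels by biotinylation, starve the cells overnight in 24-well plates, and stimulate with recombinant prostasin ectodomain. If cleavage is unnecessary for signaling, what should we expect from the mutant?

Most people would worry that the mutant won't reach the cell surface, but your matched surface levels take care of that. I'm more interested in your use of an excised domain to represent a whole protein. Parts that seem inessential often put the working part where it needs to be, so removing them can erase a real effect. In one alpha-1-antitrypsin variant, a fucose sugar stops promoting elastase binding when the far ends of its chain are removed, probably because it acts through them.

Your ectodomain likewise keeps the catalytic site but loses an accessory, the anchor that holds it in matriptase's membrane. The zymogen is much less active than cleaved matriptase and probably depends on that closeness. So expect wildtype to respond and R614Q to sit at background, exactly as though cleavage were required.

That would be a false negative, because R614Q signals roughly as well as wildtype when the cells make their own active, anchored prostasin. Replace the recombinant protein with 100 ng of full-length prostasin plasmid per well, alongside 100 ng each of matriptase, HAI-1 and PAR-2. Change the medium at 18 and 48 hours, starve overnight, and read. Both variants should then signal, while parallel wells given empty vector or inactive S238A prostasin should remain near baseline.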